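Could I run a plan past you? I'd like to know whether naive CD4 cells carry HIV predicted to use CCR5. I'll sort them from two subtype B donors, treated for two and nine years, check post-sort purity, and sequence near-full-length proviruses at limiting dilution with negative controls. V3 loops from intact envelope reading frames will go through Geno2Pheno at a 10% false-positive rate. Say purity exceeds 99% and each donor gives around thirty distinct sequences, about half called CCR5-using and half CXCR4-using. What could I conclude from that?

You could conclude that, in both donors, the naive CD4 cells carry proviruses predicted to use CCR5, alongside ones predicted to use CXCR4, and that they make up a substantial share of the distinct sequences you recovered.

My first thought is whether the cutoff could be creating the CCR5 calls. Geno2Pheno calls a sequence CXCR4-using when its false-positive rate falls below your threshold, so 10% means accepting that about one in ten true CCR5 sequences will be labelled CXCR4-using. That is already fairly cautious about awarding a CCR5 call. Moving to a lower cutoff, such as 5.75%, could only add to your CCR5 group. Raising it to 20% would move some borderline sequences the other way, but to empty the group, all fifteen or so in each donor would have to sit in that narrow band.

The algorithm does miss some real CXCR4 users, so an individual call could be wrong. But if these proviruses all really used CXCR4, it would have to miss half of them in each of two people. You're working with subtype B, where it performs best, and with distinct sequences, so that's an unlikely explanation. The setting could shift the proportions somewhat, but I wouldn't expect it to remove the finding.

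The sort supports the assignment to naive cells too. With under 1% contaminating cells, even a tenfold higher infection frequency among them would account for roughly three of your thirty sequences at most, well short of fifteen.

So I'd go ahead as planned. State the cutoff, and report that about half of the distinct proviral sequences from naive cells were predicted to use CCR5, both in the donor treated for two years and in the one treated for nine.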